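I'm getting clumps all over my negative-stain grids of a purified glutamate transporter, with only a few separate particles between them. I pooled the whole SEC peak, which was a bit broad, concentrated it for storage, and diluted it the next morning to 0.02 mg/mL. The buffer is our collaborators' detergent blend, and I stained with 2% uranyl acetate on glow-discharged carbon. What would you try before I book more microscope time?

I'd rerun SEC and stain the fraction at the top of the peak within an hour, without concentrating it. At 0.02 mg/mL you should have plenty. These are the likely causes, in order:

1. The protein aggregated during pooling, concentration or storage. The leading edge of a broad peak often contains small aggregates, and concentrating encourages them to grow. Keep fractions separate and spin at 100,000 g for 20 minutes, or at top speed in a cold microfuge, before staining.
2. The dilution left too little detergent. If you used detergent-free buffer, this becomes my first suspect. Dilute immediately before application into SEC buffer containing detergent at two to three times its CMC.
3. The blend doesn't keep your transporter stable. Ask your collaborators for the exact recipe, including lipids and substrate. Keep sodium and substrate present, for example 200 mM NaCl and 1 mM glutamate or aspartate. If fresh material still clumps, compare 0.03% DDM with 0.006% CHS against 0.01% GDN.
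4. The clumps form during staining. Phosphate precipitates uranyl salts, so use HEPES or Tris. Adsorb 3 µL for 30 to 60 seconds on freshly discharged carbon, wash quickly on two drops of detergent-free buffer or water, and apply filtered stain.

The quickest way to distinguish these needs no microscope. Reinject some stored sample on analytical SEC, and check the diluted sample by tryptophan fluorescence SEC if available. A void peak, larger leading shoulder or poor recovery points to aggregation in the tube. If only the diluted sample deteriorates, suspect the diluent. If both look good, suspect staining.

Once you have a narrow peak, book one short session with four grids: fresh peak fraction, that fraction held overnight, the old concentrate, and buffer alone. You want separate, evenly sized particles roughly 10 to 15 nm across for a trimer in detergent. If no detergent gives you those, move the fresh protein into nanodiscs or amphipol.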